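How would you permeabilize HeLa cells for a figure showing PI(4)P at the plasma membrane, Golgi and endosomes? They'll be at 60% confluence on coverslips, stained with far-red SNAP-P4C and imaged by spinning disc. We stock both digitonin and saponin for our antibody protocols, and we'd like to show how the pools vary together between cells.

You're changing detection reagent with the old reagent's methods close at hand. That makes it easy to design around a blind spot that the replacement may not have. PI(4)P antibodies need digitonin for the Golgi and saponin for the plasma membrane, and copying them would scatter your pools across separate coverslips, hiding how they vary together.

SNAP-P4C shows all three in the same cell with saponin alone. The difference is unexplained, so keep the recipe intact. Add 4% paraformaldehyde with 0.2% glutaraldehyde at 37°C, leave for 20 minutes at room temperature, and quench in 50 mM ammonium chloride. Move onto ice and give the cells 45–60 minutes in PIPES buffer containing 0.5% saponin, 5% BSA and 500 nM probe. Wash cold three times, post-fix in 2% paraformaldehyde, and identify each pool with its own marker.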